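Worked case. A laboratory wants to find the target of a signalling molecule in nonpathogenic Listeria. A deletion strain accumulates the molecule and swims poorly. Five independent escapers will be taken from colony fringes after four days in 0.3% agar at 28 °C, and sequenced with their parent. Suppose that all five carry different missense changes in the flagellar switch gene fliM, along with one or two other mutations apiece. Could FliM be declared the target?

Begin with how the isolates earn their place in the sample. They outrun their relatives, which cells without the deletion can also evolve to do. Whenever a method leaves room for normal individuals to improve, parallel mutations have two possible explanations: they correct the defect, or they suit the method. Counting them cannot decide between the two.

In this case, the fliM changes might simply improve travel through agar. The actual relief could come from the other mutations, each disabling a different step in producing or sensing the signal. The laboratory would then announce a false target and overlook the clues to the true one. Listeria gives particular grounds for caution, because its motile wild type can acquire fliM mutations within days in soft agar, probably as an adaptation to the assay.

Five hits in five escapers therefore show only that fliM was selected. To go further, grow at least two independent wild-type colonies under matching conditions, purify their fringes, and sequence them against their own parent. Any new fliM substitutions there, even different ones, would point to assay adaptation, though they would not exclude some contribution to the rescue. Next, arrange the changes confined to the deletion background by pathway, looking for several routes to weaker signalling. Rebuild one such candidate and one fliM allele, separately and together, in the unselected mutant, and put the fliM allele into wild type. Measure spreading early, before fresh suppressors arise.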